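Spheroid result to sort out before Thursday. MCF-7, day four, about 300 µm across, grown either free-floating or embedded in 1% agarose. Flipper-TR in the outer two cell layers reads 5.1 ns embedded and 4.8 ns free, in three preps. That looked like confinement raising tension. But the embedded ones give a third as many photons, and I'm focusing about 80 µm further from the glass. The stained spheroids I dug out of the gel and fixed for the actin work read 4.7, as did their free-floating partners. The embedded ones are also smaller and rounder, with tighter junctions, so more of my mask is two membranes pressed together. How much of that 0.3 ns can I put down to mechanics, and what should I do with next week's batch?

None of it confidently yet. Dimmer, deeper imaging can bias the fit, and junctions can differ in lipid order. Lifetime differences can survive fixation, but tension could have relaxed while you dug the spheroids out, so the matching 4.7s settle nothing.

Next week:

1. Embed free-grown spheroids just before imaging, at matched depth and temperature. If they read 5.1, suspect optics or staining through gel.
2. Reanalyse junctions and free surfaces separately in size-matched spheroids. If the gap vanishes, it was your mask.
3. Measure live embedded spheroids before and immediately after release. A drop within minutes, absent in freshly embedded controls, supports mechanics. Persistence suggests lipid remodelling.
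4. Fix some stained spheroids in 4% paraformaldehyde before removing the gel, then image beside identically fixed free ones at matched depth. This is unproven in spheroids, so trust a null only if a hypotonic and isotonic pair fixed in gel separates.

Before Thursday, thin your free-floating data to a third of the photons and refit, which tests count bias though not gel background. Report a lifetime difference with its cause unresolved.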